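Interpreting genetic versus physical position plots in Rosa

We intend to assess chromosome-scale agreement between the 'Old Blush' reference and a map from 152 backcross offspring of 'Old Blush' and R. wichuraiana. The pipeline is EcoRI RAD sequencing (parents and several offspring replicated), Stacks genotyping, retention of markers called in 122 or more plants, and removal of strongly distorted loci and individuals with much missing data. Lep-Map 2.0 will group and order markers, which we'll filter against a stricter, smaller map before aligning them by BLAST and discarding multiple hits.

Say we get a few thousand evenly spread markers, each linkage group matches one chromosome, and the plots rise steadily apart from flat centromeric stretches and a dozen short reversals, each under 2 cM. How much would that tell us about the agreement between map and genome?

The step I'd examine first is the EcoRI digest, because it also selects which DNA you see. Site differences between these two species can drop alleles, and overlapping methylation can hinder cutting. Dropout can mimic recombination, but it would have to affect long runs of markers to disturb chromosome-scale order. Your replicates, call-rate filter and stricter map make that unlikely.

The filters could also hide disagreement, since removing distorted loci and multiple BLAST hits can empty whole regions. Evenly spread markers argue against large blind spots, provided that they are even in megabases too. Lep-Map orders them from segregation before alignment, so the filters cannot manufacture steadily rising plots.

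The reversals could be real, but with 152 offspring one crossover represents about 0.66 cM. Each therefore rests on roughly three recombinants or fewer, which a few miscalls could explain.

Your result would be strong evidence that map and genome agree in chromosome assignment and large-scale marker order. A misjoin between chromosomes or a large misordered segment in a recombining arm should have shown up. The short reversals don't weaken that conclusion or justify editing the assembly. Just note that fine-scale order, and order within the flat centromeric stretches, remain unresolved.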